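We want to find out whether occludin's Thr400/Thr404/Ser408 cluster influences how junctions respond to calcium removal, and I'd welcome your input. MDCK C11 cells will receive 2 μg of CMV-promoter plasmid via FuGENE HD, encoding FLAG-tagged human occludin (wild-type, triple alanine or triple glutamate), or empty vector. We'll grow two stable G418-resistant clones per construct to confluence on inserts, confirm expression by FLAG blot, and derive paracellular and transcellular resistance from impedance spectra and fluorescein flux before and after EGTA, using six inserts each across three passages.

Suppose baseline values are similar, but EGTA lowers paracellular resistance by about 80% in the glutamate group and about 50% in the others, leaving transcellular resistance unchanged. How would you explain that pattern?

EGTA removes the calcium that supports cadherin adhesion, prompting contraction and tight junction disassembly. Retaining 20% rather than 50% of paracellular resistance means conductance rises fivefold in the glutamate group and twofold in the others.

EGTA also releases protons on binding calcium, which could alter fluorescein's brightness and permeability. In buffered, pH-adjusted solution this should be small, and it would be shared across constructs, making a glutamate-specific 2.5-fold difference unlikely. Residual G418, a polycation that can affect membranes and calcium sensing, is similarly shared with the empty-vector cells and largely removed on changing solution.

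Calcium removal could also alter membrane channels. This matters because the usual two-path calculation assumes constant transcellular resistance during EGTA treatment, so that constancy is not independent evidence. However, mimicking the result would require a large membrane conductance change confined to the glutamate cells, and ion channel opening would not produce the accompanying rise in fluorescein flux expected from junction opening.

The likeliest explanation is that negative charge at Thr400/Thr404/Ser408 allows a normal resting barrier but makes junctions disassemble more readily when calcium is removed. The similar wild-type, alanine and vector responses argue against FLAG tagging, overexpression or loss of the hydroxyl groups as the cause, and the glutamate protein evidently acts despite endogenous occludin. Weaker anchoring to ZO proteins or faster internalisation could explain this, although neither is measured here. The pattern supports a regulatory role for phosphorylation of the cluster, with glutamate as an approximate mimic.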